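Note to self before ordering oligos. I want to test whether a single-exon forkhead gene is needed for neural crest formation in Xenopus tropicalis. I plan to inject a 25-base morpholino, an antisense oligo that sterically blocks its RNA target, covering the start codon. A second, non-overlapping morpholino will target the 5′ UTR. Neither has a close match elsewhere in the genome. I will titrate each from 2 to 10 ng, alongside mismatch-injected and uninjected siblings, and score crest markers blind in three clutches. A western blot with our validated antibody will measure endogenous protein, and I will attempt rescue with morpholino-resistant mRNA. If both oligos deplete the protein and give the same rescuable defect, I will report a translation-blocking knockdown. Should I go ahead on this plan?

Your plan turns on whether anything other than loss of this protein could produce depletion, matching defects and rescue together.

An accidental target is the first candidate, since morpholinos can bind imperfect matches that a genome search dismisses. However, two non-overlapping oligos are unlikely to share such a target, and restoring the forkhead protein would not usually repair the damage. General toxicity or developmental delay could be common to both oligos and could reduce crest markers. Your titration and mismatch siblings help expose that, and a specific mRNA should not cure a generally sick embryo. Blind scoring across three clutches makes wishful reading or one poor batch of eggs unlikely explanations.

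Could the rescue itself mislead? I know that some forkhead proteins can induce crest markers when overexpressed, so injected mRNA might mask an unrelated defect. That would matter if rescue stood alone. Here, both oligos would have to remove the intended protein harmlessly while causing the same crest defect by another route, one that the mismatch oligo spares and the added protein overcomes. That is possible, but much less plausible than a requirement for the gene.

Then there is the phrase translation-blocking. An oligo near a start codon could also cover a splice junction and lower protein by disrupting RNA processing, but a single-exon transcript has no junction to cover. Morpholinos also do not recruit RNase H, so direct cleavage is not a credible alternative. The message might become less stable once ribosomes are excluded, but that would be a consequence of the block and would leave your description intact. Your western measures the relevant outcome, endogenous protein, with an antibody already validated.

None of these alternatives accounts well for the full result you require. I cannot tell whether the gene will prove necessary, but I am fairly confident that this design would support the claim if the results come out as described. Order the oligos and go ahead as planned.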